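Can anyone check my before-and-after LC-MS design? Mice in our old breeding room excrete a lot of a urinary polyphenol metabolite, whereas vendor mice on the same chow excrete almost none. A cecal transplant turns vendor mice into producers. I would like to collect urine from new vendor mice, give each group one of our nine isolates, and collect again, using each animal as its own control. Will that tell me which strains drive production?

It could miss them, however sensitive your instrument. Suppose one strain performs the last conversion and a neighbor supplies its substrate. The transplant delivered both, but the pure culture will yield nothing in vendor mice lacking that neighbor. Germ-free mice have the same weakness, and paired sampling doesn't fix it.

Use old-room mice instead, after an antibiotic has abolished production, because the neighbors may survive or regrow. Sequence to confirm that candidates fall while other taxa remain, and check that the metabolite stays low off the drug through your final collection. Then give each isolate by daily gavage for eight days after withdrawal.

You need concurrent old-room controls on saline, both untreated (U) and antibiotic-only (B). Report restoration as (isolate − B) / (U − B). Include treated groups given all nine strains or an unrelated commensal, and try hits in vendor mice later.

The design has had little validation, so verify engraftment. If production always rebounds, fall back on pools and leave-one-out mixtures in vendor mice.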